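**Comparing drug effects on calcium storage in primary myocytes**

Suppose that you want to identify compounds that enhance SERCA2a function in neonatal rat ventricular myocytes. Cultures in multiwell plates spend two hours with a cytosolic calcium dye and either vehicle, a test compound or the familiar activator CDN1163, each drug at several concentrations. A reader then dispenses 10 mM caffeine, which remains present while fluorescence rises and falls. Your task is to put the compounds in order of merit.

Each trace carries two kinds of information. With RyR2 held open by caffeine, the height reflects stored calcium, while the decline mainly reflects removal by the Na⁺/Ca²⁺ exchanger (NCX).

It is tempting to define CDN1163 as full activity. In HL-1 cells, however, it changes both features, and high doses can extend a half-decay of a few seconds to most of a minute. Other activators raise the peak without this delay. Slow removal inflates area and late fluorescence, and possibly the peak itself, so scaling to CDN1163 can make cleaner compounds look inferior. The following procedure keeps the two features separate.

1. Pilot the highest CDN1163 concentration, allowing two to three minutes of recording. Evidence for the slowing is confined to narrow conditions, so establish whether it occurs in rat cells.
2. Record a 10 s baseline, and sample the response at intervals of 2 s or less.
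3. Calculate ΔF = peak − baseline, and score each well as 100 × ΔF / mean vehicle ΔF from the same plate.
4. In every well, measure the interval from the peak to baseline + ΔF/2. Report a lower bound if that level is never reached.
5. Check that CDN1163 increases amplitude with dose, which shows that the plate responds.
6. Plot amplitude and half-decay against dose, and flag marked slowing. Twice the vehicle half-decay is a sensible but unvalidated limit that should be adapted to your replicates.
7. Rank by maximal amplitude and EC₅₀ using unflagged doses. List bell-shaped curves separately, and withhold EC₅₀ when there is no plateau.
8. Confirm hits by measuring thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes. Potency and order may change.

A slow decline suggests NCX involvement, but only direct measurement can establish inhibition. This reading of decay does not extend to paced transients or caffeine washout, where SERCA also clears calcium.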